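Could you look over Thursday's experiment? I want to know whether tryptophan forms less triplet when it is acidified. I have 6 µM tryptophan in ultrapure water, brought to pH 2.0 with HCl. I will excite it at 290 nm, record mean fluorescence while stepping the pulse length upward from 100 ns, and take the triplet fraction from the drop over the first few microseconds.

You could wrongly conclude that acid abolishes the triplet. With HCl alone, fluorescence climbs over 0.5–10 µs, probably because excitation shifts tryptophan into a brighter protonation form, and that climb can cancel your drop.

Remake the sample with 40 mM HEPES (0.477 g per 50 mL), adjusting to pH 2.0 before topping up. Even this far below its buffering range, HEPES evidently speeds proton exchange enough to remove the interference. Compare 0–40 mM at your highest irradiance, and extract the triplet fraction once the climb is gone and extra buffer no longer changes the shape.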